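When does a complete loss of signal prove less than it seems to? Restoring one sugar to a hole in HIV's sugar shield can abolish an antibody's activity, apparently placing its target in the hole. Yet the same mutation also stops antibodies that bind next door.

Similarly, Legionella without the adaptor IcmS exports proteins poorly, including some that need no adaptor, because stationary-phase mutants also destroy part of the export machine. Harvesting earlier, while that part survives, separates the effects. In each case, collateral damage makes the intended target look more essential.

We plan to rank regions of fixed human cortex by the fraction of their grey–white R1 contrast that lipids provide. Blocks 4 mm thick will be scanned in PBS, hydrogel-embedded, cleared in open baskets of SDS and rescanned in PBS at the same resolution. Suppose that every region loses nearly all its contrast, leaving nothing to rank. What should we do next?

Here again, one intervention is expected to isolate one contribution. Extraction stands in for the mutation, and the collateral change is expansion, up to roughly threefold by volume. If contrast dilutes proportionally, an untested assumption, a true remainder of 30% would read as 10%. Different regions could all appear almost wholly dependent on lipid.

Near-total loss in swollen tissue does not demonstrate such dependence. Copying the early harvest would not help, since stopping clearing early leaves lipid behind. Instead, reverse the expansion afterwards with 47.5% 2,2′-thiodiethanol (TDE). Wait for stable rates and near-original volumes, then rescan with a vial of medium. Partial recovery is possible, although the evidence is sparse and does not separate shrinkage from solvent effects. Calculate each region's fractional loss in both PBS and TDE before attempting a ranking.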